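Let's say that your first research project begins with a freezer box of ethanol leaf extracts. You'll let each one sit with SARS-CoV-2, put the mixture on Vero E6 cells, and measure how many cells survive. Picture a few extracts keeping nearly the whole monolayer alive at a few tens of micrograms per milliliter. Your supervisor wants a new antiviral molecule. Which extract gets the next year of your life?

The apparent winner may owe everything to a trace of pheophorbide A, an ordinary product of chlorophyll decay. Different labs get different answers here, so put the pure pigment through your own assay, under the same light as your extracts. If it protects, measure it in each extract by HPLC. Multiply extract dose by pigment fraction, and find that concentration on the pure compound's curve. That's the score to beat, at a dose that leaves room to beat it. Give your year to a strong extract that beats it again when you retest.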